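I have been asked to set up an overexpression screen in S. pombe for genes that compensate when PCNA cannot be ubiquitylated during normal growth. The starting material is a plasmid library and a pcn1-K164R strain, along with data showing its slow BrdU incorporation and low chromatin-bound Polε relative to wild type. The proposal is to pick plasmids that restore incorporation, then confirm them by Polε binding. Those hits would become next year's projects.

My hits will correct whichever defect I screen on, and these two probably come from a partly faulty clamp. Deleting the ubiquitin ligase Rad18 barely slows bulk replication, and bound Polε holds up without Rad18 or the SUMO ligase Pli1. I could spend a year studying genes that prop up mutant PCNA.

First I will compare wild type, rad18Δ, K164R, the double mutant and pli1Δ, particularly since other groups' results are inconsistent. A usable readout must be shared by rad18Δ and K164R and be no worse in the double.

Increased temperature sensitivity of a Polδ mutant should qualify. Once I have confirmed that, I will screen rad18Δ in that background for restored growth. I will set aside plasmids carrying rad18 or the affected Polδ gene, and test the rest with Rad18 present to flag general Polδ suppressors.

For validation, I will ask whether hits restore late-S-phase PCNA on chromatin, reduce single-stranded gaps and correct late-region delay at matched global progress in rad18Δ. Helping Polδ finish Okazaki fragments remains only my working model.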